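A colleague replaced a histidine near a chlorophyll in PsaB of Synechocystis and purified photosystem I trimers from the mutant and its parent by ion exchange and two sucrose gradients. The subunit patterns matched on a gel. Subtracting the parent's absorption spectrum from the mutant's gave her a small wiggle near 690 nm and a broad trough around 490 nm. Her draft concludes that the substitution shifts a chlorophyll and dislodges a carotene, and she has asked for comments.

The carotene claim needs another purification step. Loose carotenoid can survive two gradients in unequal amounts, and a surplus in the parent would produce this trough without changing the gel.

She should record both samples against matched blanks at an absorbance near 0.8 at 680 nm, then dilute the remainder twofold with 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Both go onto fresh 10–30% sucrose gradients in that buffer, spun together at 240,000 × g for 12 hours. After remeasuring the trimers, she should divide each baseline-corrected spectrum by its 550–750 nm area and multiply by its chlorophyll count per monomer, using equal counts for a pure shift.

The deciding figure overlays mutant minus parent before and after this spin. A trough that vanishes while the red wiggle holds indicates loose pigment. If it merely shrinks, she should spin again, and if the wiggle changes, she should suspect damage or free chlorophyll. Only a stable trough exceeding the variation among parent preparations merits confirmation by pigment analysis of the repurified trimers.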